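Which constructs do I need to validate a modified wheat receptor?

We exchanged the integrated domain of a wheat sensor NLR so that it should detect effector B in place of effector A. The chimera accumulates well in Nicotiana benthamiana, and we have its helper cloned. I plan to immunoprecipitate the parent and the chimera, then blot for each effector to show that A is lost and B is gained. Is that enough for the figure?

Add a receptor with no integrated domain to your very first experiment, and let activation decide whether the switch worked. Co-IP detects association anywhere on the bait, even through other proteins. Your chimera is mostly the parent, so A could still come down after a perfectly successful swap.

1. Make the deletion by joining the flanking domains. An unrelated effector checks stickiness, but cannot tell you where A attaches.
2. Run parent, chimera and deletion against both A and B, side by side.
3. Use pilot input blots to even out effector levels. A very abundant effector may need tenfold less Agrobacterium, such as OD600 0.06 in place of 0.6. Association can survive dilution, so keep the deletion.
4. Test both effectors against the purified replacement domain by calorimetry or analytical gel filtration.
5. Score cell death in separate infiltrations with the helper, including no-effector and no-helper controls. If the chimera is autoactive, try another helper allele.
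6. Read the assays together. If A comes down with the deletion, but neither binds the new domain nor activates the chimera, it is associating unproductively elsewhere. If B gains a band, binds directly and triggers death, you have support for engineered recognition.
7. Check the B interaction with a stable control protein confirmed not to bind in vitro. An interface mutant does not automatically qualify, since large interfaces can tolerate several substitutions.

The evidence for this leftover association is qualitative and limited to a couple of rice receptors in transient expression. Its strength, site and directness are unsettled, and a weak contribution from the replacement domain remains possible. Your deletion lane will show whether the wheat receptor behaves similarly. Not every effector does this, so the co-IP is still worth running with controls for each.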